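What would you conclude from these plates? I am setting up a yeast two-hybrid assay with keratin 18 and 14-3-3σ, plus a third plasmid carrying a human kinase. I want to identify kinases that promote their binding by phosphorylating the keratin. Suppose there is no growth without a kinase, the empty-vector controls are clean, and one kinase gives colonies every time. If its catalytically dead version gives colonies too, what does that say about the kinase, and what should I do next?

Growth in this assay comes from bait and prey being close enough to turn on a reporter. A kinase can achieve that by creating a phosphorylated binding site, but it could also do so by gripping both proteins at once. In the second case a dead version would still work, and any contribution from phosphorylation could be hidden.

Your plates would therefore show that the reporter does not need normal kinase activity. They would not show that keratin 18 goes unphosphorylated, so don't follow the common practice of dropping the hit.

That practice fails for PAK5 with estrogen receptor α and 14-3-3β. The dead kinase gives growth in yeast, most likely by bridging the pair. Overexpress it in HEK293 cells, though, and it takes the active form to increase receptor phosphorylation and pull-down by 14-3-3β. How general that behaviour is has not been established, so your kinase needs its own test. Here is a reasonable way to run one.

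1. List the hit as undetermined for now.
2. Prepare three sets of mammalian cells expressing keratin 18, with the active kinase, the dead kinase or no extra kinase.
3. Confirm that the active and dead proteins are at matched levels, since the conclusion rests on comparing them.
4. Immunoprecipitate the keratin, stain for phosphoprotein and for total protein, and compare the ratio of the two signals across the sets.
5. Separately, apply each lysate to immobilized recombinant 14-3-3σ and compare how much keratin is retained.

If the active kinase gives more binding than the dead one, your yeast control missed something that depends on activity. If it also raises the staining ratio, you have a candidate for promoting keratin phosphorylation, either directly or perhaps through another kinase. If neither measure moves, report that you detected no effect in these assays.

Hold on to the clone, and move both versions into mammalian vectors.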